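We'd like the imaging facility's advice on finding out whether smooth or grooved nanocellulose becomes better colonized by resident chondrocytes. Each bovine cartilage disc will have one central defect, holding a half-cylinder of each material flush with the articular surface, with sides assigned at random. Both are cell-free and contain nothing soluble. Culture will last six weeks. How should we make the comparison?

Colonization reflects the tissue giving up cells as well as the material receiving them, and a group with a more generous source gets undeserved credit. In long cultures, a fraying articular surface seems to let chondrocytes out, so treatments that preserve it can score poorly. Experience varies among labs, which makes erosion worth checking when treatments go to separate explants.

For that bias to arise, erosion must differ systematically between groups. Your two materials share every disc, neither releases anything, and random placement guards against one side wearing faster. They are matched for source tissue by design.

Ordinary counting will therefore do. Cut vertical sections through both halves, count the cells on each, and analyse the paired differences, with one pair of values per disc.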